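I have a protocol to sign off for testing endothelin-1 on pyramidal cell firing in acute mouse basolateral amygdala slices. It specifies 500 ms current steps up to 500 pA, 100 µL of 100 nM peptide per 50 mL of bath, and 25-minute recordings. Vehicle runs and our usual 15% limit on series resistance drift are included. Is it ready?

The drug bathes the whole tissue, and success means less activity. That combination can deceive me whenever the exposure is strong enough to upset the preparation itself. With this peptide, 1 nM or more tightens the slice's vessels, and recordings become unsteady and spikeless, probably as the tissue shifts. Such silence would say nothing reliable about neuronal receptors.

Does this recipe get there? A 500-fold dilution of 100 nM gives 200 pM. That is below the vascular threshold in this very preparation, and recordings at that dose last over 30 minutes, longer than I need.

I'll run it as written and compare with vehicle, expecting reduced firing in cells that still spike when given enough current.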